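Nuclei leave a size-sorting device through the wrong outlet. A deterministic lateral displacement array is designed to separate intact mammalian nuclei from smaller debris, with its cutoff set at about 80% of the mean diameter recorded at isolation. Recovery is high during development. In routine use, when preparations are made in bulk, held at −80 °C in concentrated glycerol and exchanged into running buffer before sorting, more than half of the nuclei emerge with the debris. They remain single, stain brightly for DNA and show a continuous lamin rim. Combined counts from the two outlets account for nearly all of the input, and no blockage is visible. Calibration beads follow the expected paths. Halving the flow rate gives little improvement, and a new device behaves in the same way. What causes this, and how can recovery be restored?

The nuclei have most likely shrunk during frozen glycerol storage and stayed small in running buffer, so they fall below a cutoff set using fresh material. A 20% loss of diameter would send about half into the debris outlet while leaving them intact and brightly stained. The surest remedies are to sort before freezing or set the cutoff from thawed nuclei. The beads, replacement device and complete counts argue against a device fault.

There are three causes worth considering, in this order:

1. Shrinkage persists after storage. Nuclei frozen in concentrated glycerol can remain roughly a quarter narrower even in their original buffer, though the amount may differ with your cells and protocol. You can try diluting it out stepwise, washing twice at about 500 g for five minutes and allowing 30 to 60 minutes in cold running buffer, but do not count on the size returning.
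2. The buffer keeps the chromatin compact. Magnesium, calcium, polyamines and crowding polymers can all reduce nuclear size. Check for carryover or changes since development, and match the original composition. If necessary, lower magnesium gradually towards 1 mM, watching for rupture and clumping.
3. Freezing has softened the nuclei, so they deform between posts and behave as smaller particles. This is less likely because halving the flow barely helped. If their size is normal, test a five- to tenfold lower flow.

To distinguish these, split one preparation and measure about 200 nuclei per condition: fresh in isolation buffer, fresh in running buffer, and thawed at 0, 30 and 60 minutes after exchange. Measure them in suspension, because adhesion flattens them. Shrinkage only after thawing implicates storage, whereas shrinkage of fresh nuclei implicates the running buffer. Also measure nuclei from the debris outlet, since diameters well above the cutoff point to deformation.

If the thawed nuclei stay small, sort before freezing or redesign the array with a cutoff at 70 to 80% of the thawed mean diameter, checking that this lies below most of their size distribution and still excludes the debris. You could also trial a lower glycerol concentration, though freezing itself may contribute. If size does recover, build that equilibration time into the protocol and check diameter before each run. Meanwhile, keep the debris fractions for re-sorting, and treat the nuclei already collected as biased towards larger sizes and possibly higher ploidy.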